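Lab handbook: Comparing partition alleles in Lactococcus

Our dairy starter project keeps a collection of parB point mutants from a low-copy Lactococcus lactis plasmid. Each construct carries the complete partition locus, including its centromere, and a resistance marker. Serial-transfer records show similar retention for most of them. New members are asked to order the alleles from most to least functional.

Also test each operon from a separate plasmid, because expression beside the centromere, even constitutive expression, can mask defects.

1. Build a centromere-only reporter without killing genes, which disguise loss.
2. Supply parAB from a compatible low-copy vector. Tune expression until wild type fully stabilizes the reporter, so defects stand out.
3. Select only for the supplier, allowing reporter loss.
4. Rank by L = 1 − (Fₙ/F₀)^(1/n), for reporter-bearing fraction F over n generations. Empty vector gives the ceiling.
5. Compare and report both layouts, since the supporting evidence comes only from mini-F.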